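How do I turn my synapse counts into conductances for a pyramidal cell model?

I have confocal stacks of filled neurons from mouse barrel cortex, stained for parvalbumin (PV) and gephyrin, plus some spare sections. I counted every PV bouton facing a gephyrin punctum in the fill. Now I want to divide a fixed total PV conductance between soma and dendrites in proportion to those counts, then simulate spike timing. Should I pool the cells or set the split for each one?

Best answer: Recount first, because either choice would give your model too little somatic inhibition. Gephyrin is undetectable at roughly a fifth to a third of somatic PV synapses, but only about a tenth of dendritic ones. With missed fractions s and d, your soma/dendrite ratio is the true ratio × (1 − s)/(1 − d), or around 10–25% too low.

Stain spare sections containing filled cells for PV, VGAT and GABA-A receptor α1. Accept a touching PV bouton when it contains VGAT and lies within 0.15 µm, edge to edge in 3D, of an α1 punctum on that cell's surface.

Shift the α1 channel to estimate chance matches, and subtract them. Then divide each compartment's count by its own detection rate, measured on synapses identified independently, ideally by electron microscopy. This matters because α1 may miss some too. Set your split from these corrected counts, and rerun the model with total contacts to see whether the timing result holds.

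Don't simply rescale using my round figures. The evidence is limited, and gephyrin coverage can differ widely between cells.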